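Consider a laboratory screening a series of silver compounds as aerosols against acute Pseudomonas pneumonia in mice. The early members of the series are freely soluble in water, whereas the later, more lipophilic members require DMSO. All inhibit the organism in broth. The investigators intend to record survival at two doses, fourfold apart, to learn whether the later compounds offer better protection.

Keep water-soluble compounds in water, reserve minimal DMSO for the rest, and give each vehicle a concurrent infected sham. Uniform 10% DMSO can distort the ranking, because it appears to abolish most or all of soluble silver's high-dose benefit, making lower doses look superior. As the evidence is limited, check by also giving the soluble compounds in the DMSO vehicle, especially at the high dose. For these bridging arms, the interaction equals benefit in DMSO minus benefit in water, where benefit is treated survival minus matching sham survival. Until a meaningful interaction is excluded, rank within vehicles.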